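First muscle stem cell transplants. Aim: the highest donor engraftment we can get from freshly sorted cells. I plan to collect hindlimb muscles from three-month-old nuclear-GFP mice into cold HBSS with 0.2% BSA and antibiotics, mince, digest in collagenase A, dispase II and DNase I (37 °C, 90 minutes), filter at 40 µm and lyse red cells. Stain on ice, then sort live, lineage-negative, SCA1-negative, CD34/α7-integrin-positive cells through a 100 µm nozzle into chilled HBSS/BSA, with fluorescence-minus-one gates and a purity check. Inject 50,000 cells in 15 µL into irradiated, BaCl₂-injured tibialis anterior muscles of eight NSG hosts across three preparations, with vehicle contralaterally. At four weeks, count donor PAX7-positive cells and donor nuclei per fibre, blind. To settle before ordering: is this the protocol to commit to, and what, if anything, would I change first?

Let's follow a satellite cell from donor to host and see where it could lose potency. Cold HBSS with albumin is gentle, and the antibiotic exposure is too brief to be a serious worry. Red cell lysis, presumably with ammonium chloride, disturbs lysosomal pH, but that should reverse on washing. Dispase can trim surface proteins, yet CD34 and α7-integrin generally remain sortable after this digest. An integrin antibody could hinder laminin binding, although that requires a blocking clone, and bound antibody turns over. The wide nozzle and chilled collection limit sorting damage.

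The digest deserves a longer look, because it also acts as an injury. We tear quiescent cells from their niche and hold them at 37 °C for ninety minutes among damaged fibres. Stress kinases, including p38, respond quickly and start the cells towards activation and commitment, which tends to reduce self-renewal after transplantation. Chilling afterwards cannot undo that signalling. These cells would still pass our viability gate and purity check, and a vehicle-injected leg would reveal nothing about the lost potential. Shortening the digest would sacrifice yield, while blocking transcription with actinomycin D would endanger later proliferation. A reversible kinase inhibitor is a better fit.

In the host, NSG mice make GFP rejection unlikely, and prior irradiation reduces competition without touching donor cells. Barium, however, blocks potassium channels in whatever cells it meets. The usual gap of a day or so between injury and injection should let it disperse.

I would keep the protocol with one change: include a reversible p38 inhibitor, such as SB202190 at roughly 10 µM, from collection through sorting, and wash it out before injection. We should leave part of each initial mince untreated and compare equal cell doses before adopting it permanently. I am confident that activation begins during digestion, but only moderately sure that restraining it will improve engraftment. The risk as written is a working transplant that falls short of our best.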